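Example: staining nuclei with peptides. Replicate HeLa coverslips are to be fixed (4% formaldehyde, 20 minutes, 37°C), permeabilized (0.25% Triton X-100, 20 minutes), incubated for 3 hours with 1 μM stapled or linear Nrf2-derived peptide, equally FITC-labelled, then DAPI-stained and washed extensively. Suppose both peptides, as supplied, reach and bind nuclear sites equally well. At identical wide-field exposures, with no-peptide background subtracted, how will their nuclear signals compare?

Fixation and Triton treatment remove the membrane barrier, so any advantage that a staple gives in entering living cells no longer applies. With equal labelling, access and binding, a difference in signal would require something to act selectively on one peptide during the procedure.

Proteolysis is one candidate, since the linear peptide is less protected and the incubation lasts three hours. To matter, surviving proteases would have to destroy a substantial share of the available or bound peptide. Twenty minutes in 4% formaldehyde at 37°C inactivates or immobilizes most cellular enzymes, and permeabilization and solution changes remove much of what remains soluble. Any residual activity in a single cell layer would also face a 1 μM reservoir that replenishes the bound peptide. Appreciable selective loss is therefore unlikely.

Extensive washing could also separate the peptides if one dissociated much faster. However, they are stipulated to bind equally well, and nothing given suggests very different dissociation rates. Matched washes should reduce both signals to a similar extent.

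The two peptides should therefore give approximately equal background-subtracted nuclear signals, with a stapled-to-linear ratio near one and a similar distribution relative to DAPI. That result would describe binding in fixed, permeabilized nuclei, without establishing entry into living cells or sequence-specific DNA recognition.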